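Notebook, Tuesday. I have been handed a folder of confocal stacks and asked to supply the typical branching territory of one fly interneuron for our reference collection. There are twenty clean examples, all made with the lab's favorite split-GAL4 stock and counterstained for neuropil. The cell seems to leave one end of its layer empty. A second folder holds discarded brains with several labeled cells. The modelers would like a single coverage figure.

I could average the twenty, but what would that tell me? It would describe the neuron in this stock. If the driver interferes with growth, every example could be short for the same reason, however bright it looks. Imaging the whole expression pattern would not help, since it uses that driver too.

I will start by expressing each arbor's width as a fraction of layer width and marking its ends on the counterstain. Scattered ends that ignore landmarks would worry me. Matching ends would still leave the question open.

Next I need the discarded brains. Any familiar types in them are my controls, and I can compare them with their counterparts in other lines. Several types shortened only here would point to the stock.

The deciding step is to see my cell without this driver. I will look for a line with two different hemidrivers and keep our reporter and protocol, or find an electron microscopy reconstruction from another genotype. I must recognize the cell by its soma, tract and remaining arbors, because searching for an empty layer end would be circular.

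If the gap appears there too, I will accept it. If the same cell fills the layer, the modelers get full coverage. If I cannot find it, they get both values to run, with mine marked as line-specific and possibly too low. Missing territory would cost them connections and could make a tangential cell look columnar.

My entry will give both cell and line counts, and the form stays putative while it rests on one line. I will not name a type for shortness or for rarity under stochastic labeling. Elaborate projections to different targets would persuade me more.

I should not presume damage, either. The evidence for truncation is slight, its cause is untested, and no typical loss is known that I could add back.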